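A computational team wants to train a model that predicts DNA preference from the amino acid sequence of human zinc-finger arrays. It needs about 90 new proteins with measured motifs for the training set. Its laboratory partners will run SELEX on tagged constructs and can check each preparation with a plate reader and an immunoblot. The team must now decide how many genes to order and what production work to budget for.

Each training example comes from repeated selection. If a target sequence is recovered r times as efficiently as background, its relative abundance grows roughly as r^n over n cycles. A preparation without selective binding has r near 1 and yields nothing, however much protein it contains. Plate readers and immunoblots measure amount and size, so they cannot establish r.

Let s be the fraction of proteins that give a motif. Then genes required = 90/s. The strongest apparent influence on s is the expression system, and the intuitive choice of human cells is not the best. Planning values are one half for wheat germ extract, one sixth for HEK293 lysate and one tenth for E. coli-based translation. These imply about 180, 540 and 900 genes.

Accordingly, order about 180 as N-terminal eGFP fusions in an SP6 vector and translate them in coupled wheat germ reactions. Admit a protein to training once its motif is independently confirmed or replicated, and retry failures in lysate. Since the planning values also reflect differences in constructs and protocols, estimate s in a matched pilot before placing the full order.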